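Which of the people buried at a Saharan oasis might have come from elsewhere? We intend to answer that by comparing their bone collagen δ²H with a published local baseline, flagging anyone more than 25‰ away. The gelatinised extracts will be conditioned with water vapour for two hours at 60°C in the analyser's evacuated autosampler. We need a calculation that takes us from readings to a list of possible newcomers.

Every collagen reading blends retained and exchanged hydrogen, so δretained = (δreading − fδexchanged) / (1 − f), where δexchanged = α(δwater + 1000) − 1000 and α is your fractionation factor.

For desert collagen treated this way, f is near 6%. Borrowing the traditional 17–25% can shift residents past your threshold. Values vary among labs, so determine yours by splitting each extract between waters about 1000‰ apart. Retained hydrogen cancels on subtraction, giving f = reading gap / (α × water gap).

Check how the baseline was corrected, apply each person's measured f, and then flag newcomers.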